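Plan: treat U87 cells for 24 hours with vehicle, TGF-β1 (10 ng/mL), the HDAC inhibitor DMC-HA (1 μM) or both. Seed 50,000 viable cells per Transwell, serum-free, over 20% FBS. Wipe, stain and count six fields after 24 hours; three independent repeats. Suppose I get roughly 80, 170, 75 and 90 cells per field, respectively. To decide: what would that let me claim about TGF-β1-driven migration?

Let's put the two comparisons on the board. Without inhibitor, TGF-β1 takes us from 80 to 170, a gain of 90 cells or about 2.1-fold. With DMC-HA, it takes us from 75 to 90, a gain of 15 or 1.2-fold. So roughly 80 to 85% of the induced increase disappears.

Now suppose we called that reduced migration and were wrong. Working backwards from the stained membrane, the step we never see is what happens to the cells after seeding. An HDAC inhibitor could cause delayed death or arrest, leaving fewer cells to count. To turn 170 into 90, though, it would have to remove about 47% of them. We seeded equal viable numbers, which corrects for losses during pretreatment, and DMC-HA alone lowers the count by only about 6%. General toxicity is therefore far too small to explain the result.

Could the effect be confined to cells given TGF-β1, and so escape that control? We would need either the combination to kill nearly half the cells after they passed the viability count, or TGF-β1 to drive a whole extra doubling that DMC-HA prevents. U87 cells take roughly 30 hours or more to double in full medium, and ours start serum-free with only 24 hours available. Neither explanation is likely to account for most of the gap, and a parallel plate counted at the endpoint would cheaply confirm that.

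Provided the three repeats support the treatment interaction, we can claim that TGF-β1 pretreatment roughly doubles U87 Transwell migration towards serum, and that 1 μM DMC-HA largely prevents this increase while barely affecting basal migration. We should stop short of claiming complete blockade, invasion through matrix, or a mechanism involving HDAC inhibition or Smad signalling, since this experiment doesn't establish those.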